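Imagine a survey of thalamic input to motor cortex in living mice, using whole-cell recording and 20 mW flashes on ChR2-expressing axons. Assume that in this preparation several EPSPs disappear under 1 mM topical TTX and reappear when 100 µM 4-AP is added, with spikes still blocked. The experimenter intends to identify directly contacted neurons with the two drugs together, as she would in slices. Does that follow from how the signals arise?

It does. A baseline EPSP can contain transmitter release from the illuminated axons and release from local neurons that those axons drive to fire. TTX eliminates the second contribution by blocking spikes. The first remains only if light can depolarise the terminals enough to release glutamate unaided.

In mouse motor cortex in vivo, some EPSPs evoked at 20 mW do withstand TTX, apparently with no help from 4-AP. Where early responses persist and 4-AP recovers nothing further, the second drug can be left out.

Here, however, 4-AP brings lost EPSPs back while spikes remain blocked. Firing neighbours cannot be supplying them, so they are direct inputs. Whatever makes these terminals need the extra help, TTX alone would score their targets as unconnected, and any latency cutoff built on those scores would inherit the mistake.

She should therefore proceed as intended. She records the baseline, applies 1 mM TTX with 100 µM 4-AP, confirms spike block, repeats the same flashes, and counts each cell with a remaining EPSP as connected.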